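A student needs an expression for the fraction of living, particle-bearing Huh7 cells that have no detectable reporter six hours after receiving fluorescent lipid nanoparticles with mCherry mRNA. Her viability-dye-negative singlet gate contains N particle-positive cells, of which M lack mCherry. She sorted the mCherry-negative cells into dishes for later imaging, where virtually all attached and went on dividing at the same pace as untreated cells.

A live gate contains healthy cells plus any damaged cells its dye misses. If D of the particle-bearing cells are damaged and silent, the healthy non-expressing fraction is (M − D)/(N − D). That subtraction matters when nanoparticles produce dying cells with low forward scatter that slip past an amine-reactive dye.

Here, virtually all the sorted negatives attached and divided normally, which dying cells would not do. Thus D is effectively zero, and the ordinary ratio M/N stands. She can report it and investigate slow expression or poor endosomal escape.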